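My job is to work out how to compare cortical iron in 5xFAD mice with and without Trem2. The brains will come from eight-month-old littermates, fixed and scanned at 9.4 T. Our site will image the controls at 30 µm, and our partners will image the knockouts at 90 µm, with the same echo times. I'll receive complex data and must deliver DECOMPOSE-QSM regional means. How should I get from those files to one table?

An age mismatch would be the obvious threat to an iron comparison, but these are littermates of the same age.

What catches my eye is that the two sets record different amounts of spatial detail. A model that sorts a signal into two opposing parts only sees what the sampling preserves. Once small sources blur into their background, the sorting itself may change, and averaging over a large region won't undo it.

My small sources are plaques, mostly below 70 µm and largely diamagnetic, and the blurring falls on the knockouts. I might have guessed that both components would simply weaken. But in fixed amyloid-bearing cortex, 90 µm reconstruction gives more paramagnetic susceptibility (PCS) and less diamagnetic magnitude (|DCS|) than 30 µm does, probably because plaques are diluted and their fields inadequately captured. I could end up reporting that losing Trem2 adds iron when it does nothing of the kind.

So resolution has to be equalised before the fit. Shrinking finished control maps won't work, because they would never pass through the coarse reconstruction. I'll denoise the complex data and crop the control k-space to 45, 60 and 90 µm without changing the field of view. Each version gets its own unwrapping, background removal, per-echo inversion and decomposition, with kernels held constant in micrometres.

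There is no general correction factor to borrow, so I'll plot PCS and |DCS| against voxel size in matched, vessel-free cortex to see how large our shift is. The genotype table will compare the knockouts only with the controls rebuilt at 90 µm.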